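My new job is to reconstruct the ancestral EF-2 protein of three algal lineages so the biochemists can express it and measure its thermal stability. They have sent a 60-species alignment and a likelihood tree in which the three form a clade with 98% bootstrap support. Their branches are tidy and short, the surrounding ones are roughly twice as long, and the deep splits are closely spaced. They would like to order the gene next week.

This ancestor may never have existed. Slow sequences can cluster through ancestral residues when their faster relatives attract each other, whatever the bootstrap. I'll first rank divergence independently of the tree, counting unique substitutions at conserved columns and parsimony attachments of 100 random sequences, added singly. I'll remove branches attracting at least 5% and repeat for about four rounds, since extremes mask moderate branches. If these three stay slowest, their node is indistinguishable from artifact, though not disproved. I would then seek other genes and reconstruct under alternative topologies before anyone orders.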